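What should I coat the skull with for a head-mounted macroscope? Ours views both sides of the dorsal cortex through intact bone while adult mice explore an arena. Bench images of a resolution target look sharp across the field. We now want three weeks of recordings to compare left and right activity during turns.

Most people use cyanoacrylate or clear Metabond, but these self-setting coatings can trap defects that permanently block your view and spoil comparisons with the opposite side. Mount a coverslip on NOA61 optical adhesive instead. It won't set until illuminated, so work out every bubble under a dissecting scope, then UV-cure with the eyes covered. Don't bother pretreating: EDTA doesn't measurably reveal more vessels, and urea/detergent clarity seldom lasts. Reports from different labs conflict, so check a few windows weekly for dark patches and haze with your own macroscope.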